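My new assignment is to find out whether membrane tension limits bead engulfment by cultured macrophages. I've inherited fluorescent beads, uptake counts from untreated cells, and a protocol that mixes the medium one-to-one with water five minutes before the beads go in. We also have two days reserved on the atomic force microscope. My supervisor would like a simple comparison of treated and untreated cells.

Uptake counts like these come at the end of a chain: water enters, the cell adjusts, and engulfment proceeds at whatever tension remains. If the adjustment is complete, I could wrongly conclude that tension is irrelevant. Spare membrane or volume regulation might provide such a cushion, although the mechanism is unsettled.

In stimulated HL-60 cells, a twofold dilution can leave tether force and polarity intact, whereas a fourfold one roughly doubles tension. That rests on little data, and not every lab sees it. My macrophages need their own titration.

I'll therefore spend the microscope days testing one, two and three added volumes of water, keeping any stimulant constant. For each cell I'll record the force step at tether breakage before treatment and five minutes in, accepting only single tethers that break within 15 seconds. Squaring the after-to-before force ratio gives the fold change in apparent tension, provided bending rigidity stays put.

The bead assay gets the least water that dependably lifts that ratio above one. I'll cross-check any effect by stretching cells, since dilution alters more than tension.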